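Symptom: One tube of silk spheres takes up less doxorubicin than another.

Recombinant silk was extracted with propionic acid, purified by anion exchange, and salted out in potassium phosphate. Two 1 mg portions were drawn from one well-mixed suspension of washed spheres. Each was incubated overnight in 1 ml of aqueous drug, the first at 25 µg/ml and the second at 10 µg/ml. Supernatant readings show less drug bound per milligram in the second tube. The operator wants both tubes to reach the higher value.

Repeat the loading with fresh portions, both at 25 µg/ml. Below saturation, spheres offered less drug normally bind less. Purification deserves suspicion when spheres come from differently prepared stocks, because acid-extracted silk that skips guanidine can assemble into more negative, higher-loading particles than heat/guanidine silk. These portions came from a single suspension, so they share their purification and assembly history. Incubate overnight, pellet the spheres, and calculate loading as the fall in drug concentration times volume, divided by sphere mass. The tubes should then agree within assay scatter.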